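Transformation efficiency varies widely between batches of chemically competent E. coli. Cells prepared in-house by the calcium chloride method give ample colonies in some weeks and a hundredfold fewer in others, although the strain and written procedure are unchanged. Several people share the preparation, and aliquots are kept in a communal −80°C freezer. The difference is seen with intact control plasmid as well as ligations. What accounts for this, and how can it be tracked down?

The likeliest cause is variation between people in when they harvest and how cold they keep the cells. Since intact plasmid is affected too, ligation isn't responsible.

In order of likelihood, check these:

1. Cultures are harvested too late. Dilute a fresh overnight culture 1:100 and chill it at a measured OD600 of 0.35 to 0.4.
2. Cells get warm or are handled roughly. Prechill the rotor, tubes and solutions, resuspend by swirling, and fix the time in calcium chloride.
3. Aliquots warm during storage. Snap-freeze single-use portions in 15% glycerol, keep them at the back of the freezer, and never refreeze them.
4. Flasks or solutions vary. Use dedicated detergent-free glassware and one shared calcium chloride stock.

To separate these, have one person transform good and bad batches side by side with 1 ng of the same plasmid, using identical heat shock, recovery and plates. Expect roughly 10⁶ to 10⁷ colonies per µg. If the difference disappears, look at transformation technique or the plates.

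Then test each new batch before freezing, the next day and after two weeks, logging the preparer and harvest OD. Poor fresh cells implicate preparation, an immediate drop implicates freezing, and a later decline implicates storage. Splitting one culture between two preparers will expose handling differences.

If variation persists, have one person make a large, tested batch by the Inoue method.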